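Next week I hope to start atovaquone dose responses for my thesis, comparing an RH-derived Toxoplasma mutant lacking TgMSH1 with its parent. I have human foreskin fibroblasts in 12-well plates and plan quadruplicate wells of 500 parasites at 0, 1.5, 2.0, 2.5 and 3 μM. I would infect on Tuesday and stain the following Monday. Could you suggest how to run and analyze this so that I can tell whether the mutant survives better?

Change the staining date for the treated plates. Monday is day 6, when both strains leave empty wells in atovaquone. At day 12 in 3 μM, expect roughly two-thirds survival for the mutant against one-sixth for the parent.

Let the parasites invade for 4–5 hours, then switch to drug or matched solvent and leave it on. I would put the solvent wells on separate plates and fix them on Monday, or whenever they are countable, to avoid merged plaques. That same day, inspect spare treated wells at high magnification, where you may see healthy-looking vacuoles despite the lack of plaques.

Around day 12, fix all treated wells together with 100% methanol and stain with crystal violet. Plot 100 × drug plaques / solvent plaques against dose for each strain, stating both fixation times. Retest survivors from an unfixed well for selected resistance, and add a complemented line before crediting the gene.

The parent will make some late plaques, so claim better survival only where the mutant's day-12 curve lies above the parent's.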